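A reporter enzyme fused to a bacterial protein makes cyclic AMP once it reaches a host cell, announcing delivery. Some proteins arrive efficiently only with the reporter on one particular end, possibly because the other placement masks a signal. Repeating the wrong fusion just repeats the false negative.

In fission yeast, a fluorescent tag on the wall-building enzyme Bgs1 partly corrects the misplaced division walls of cells lacking a ring-anchoring protein. The mutant looks milder than it is, even when the control carries the same tag. In both cases, an addition meant to report on a protein changes its behaviour.

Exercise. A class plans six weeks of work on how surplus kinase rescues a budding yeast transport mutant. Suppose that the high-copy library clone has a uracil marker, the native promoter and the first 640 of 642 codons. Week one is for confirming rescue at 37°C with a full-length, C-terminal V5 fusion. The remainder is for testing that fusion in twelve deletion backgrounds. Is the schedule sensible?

Solution. Five weeks depend on modified proteins representing the natural one, although added residues can make or break interactions. V5 occupies the reporter's position, while the library kinase acquires its own extension from the vector. As with Bgs1, the alteration might improve a mutant's health. The class could then spend its time explaining a rescue that surplus normal kinase never provides.

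Moving the tag, as one would for the delivery assay, leaves this unresolved. A junction and a tag can each cause suppression by changing the protein's end, so their agreement doesn't establish dosage. Begin by sequencing both junctions and translating to the first stop. Build the complete, untagged gene in the same vector, keeping its promoter and 3′ UTR, and plate it beside the library clone, V5 fusion and empty vector. Schedule the deletion work as a dosage study only after it rescues comparably.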